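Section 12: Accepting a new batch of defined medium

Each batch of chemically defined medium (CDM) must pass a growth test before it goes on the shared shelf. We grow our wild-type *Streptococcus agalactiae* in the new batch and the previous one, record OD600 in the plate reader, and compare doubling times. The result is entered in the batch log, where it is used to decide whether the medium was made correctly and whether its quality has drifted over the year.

Each logged doubling time reflects both the medium and the cells that the preculture supplied. One to three CDM overnights can enrich mutants of *fabT*, which encodes the fatty acid synthesis repressor, so an inoculum "adapted" to CDM could flatter a poor batch.

1. Grow three colonies separately overnight in Todd Hewitt broth, never in CDM. This matters most, because the selection has not been seen in Todd Hewitt.
2. Subculture in the same broth to OD600 0.4 and freeze pellets, which provide your genetic reference.
3. Wash twice in sugar-free CDM to limit carryover, then inoculate both batches at 0.05.
4. Fit the linear part of log OD after the first one or two doublings, since the cells need time to adjust. Log the lag separately.
5. Sequence *fabT* from whole starting and final populations, because single colonies can miss mixtures. Double peaks or overlapping traces suggest mutants, although variants below about 15–20% can go unseen.

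The evidence for this selection is narrow. When changing strain or recipe, sequence triplicates after one and three passages in both media.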